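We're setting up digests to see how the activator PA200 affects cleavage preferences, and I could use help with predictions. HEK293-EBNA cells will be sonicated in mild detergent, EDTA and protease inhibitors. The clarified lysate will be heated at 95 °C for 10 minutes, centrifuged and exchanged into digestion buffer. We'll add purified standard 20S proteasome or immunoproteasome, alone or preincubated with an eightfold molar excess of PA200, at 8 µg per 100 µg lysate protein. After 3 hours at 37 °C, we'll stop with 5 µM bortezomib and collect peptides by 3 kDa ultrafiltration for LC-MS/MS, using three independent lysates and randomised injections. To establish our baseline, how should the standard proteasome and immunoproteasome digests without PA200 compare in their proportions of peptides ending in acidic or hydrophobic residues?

Let's start with what a 20S digest needs. The classic assays use short peptides or unfolded proteins, and rely on accessible substrate with no competing protease. Our heat-soluble fraction is enriched in disordered proteins, so it suits the uncapped core well.

Could the lysate's own proteasomes survive? Human proteasomes denature well below 95 °C, and the spin removes aggregates. They start at roughly 1% of lysate protein, against our 8% addition. Even allowing for the protein lost on heating, a substantial fraction would have to remain active to compete, which is implausible after ten minutes. Buffer exchange also removes most free inhibitor.

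Heat-soluble proteins tend to be rich in charged residues and poor in bulky hydrophobic ones. That shifts the absolute percentages, but both enzymes see the same pool, so it should not reverse their order.

The active sites therefore decide the comparison. Standard β1 cleaves after aspartate and glutamate, whereas β1i favours hydrophobic residues, and β5i readily accepts bulky hydrophobic ones. We should expect the immunoproteasome digest to contain a smaller proportion of peptides with acidic C-termini and a larger proportion with hydrophobic C-termini, especially leucine, phenylalanine and tyrosine. The two will overlap considerably, and each is the baseline for its own PA200 condition.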